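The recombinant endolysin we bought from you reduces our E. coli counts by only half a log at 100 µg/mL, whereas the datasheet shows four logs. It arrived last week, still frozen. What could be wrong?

The most likely cause is a difference between your assay conditions and those on the datasheet. Endolysins have to cross the outer membrane of E. coli, and broth, serum, PBS, magnesium or calcium can sharply reduce killing. Even without salt, buffer identity and pH can matter, at least for some peptide-fused endolysins, so match both, along with the incubation time. Please also check whether the datasheet result used a permeabiliser such as EDTA, since many endolysins need one.

The cells are the next suspect, as overnight cultures, dense suspensions and some strains are much less susceptible. Loss of enzyme activity is less likely given that it arrived frozen, though repeated thawing can cause it.

To tell these apart, run your conditions alongside the exact datasheet method, ideally with the listed strain. Where details aren't specified, wash mid-log cells twice and resuspend at about 10^6 CFU/mL in 20 mM HEPES, pH 7.4. Treat with 100 µg/mL for one hour at 37 °C, with and without 0.5 mM EDTA, including matching no-enzyme controls. Thaw the enzyme on ice, mix gently and check for cloudiness.

If killing returns, reintroduce your conditions one at a time to find the inhibitor. If it stays low under datasheet conditions, send us the lot number, strain, buffer and pH, storage history and raw counts so we can investigate the vial and discuss a replacement.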